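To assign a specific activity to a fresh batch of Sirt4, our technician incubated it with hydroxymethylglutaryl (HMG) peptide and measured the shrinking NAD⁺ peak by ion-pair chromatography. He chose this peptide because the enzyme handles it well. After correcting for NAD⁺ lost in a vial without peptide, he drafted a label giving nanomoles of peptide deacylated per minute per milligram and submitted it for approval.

The customary conversion of one NAD⁺ consumed to one lysine freed fails here, because HMG peptide also stimulates NAD⁺ hydrolysis that leaves the lysine modified. Expect roughly 60% of the consumption to yield no deacylated peptide, making the label about 2.5-fold too generous. Choosing a good substrate gives no protection, and the control vial lacks the trigger for this side reaction.

Before approval, he should rerun the assay, stopping initial and final portions with equal volumes of 0.5% trifluoroacetic acid. Alongside NAD⁺, he should measure HMG peptide and its product on a reverse-phase column against standards, confirming that their changes match. The product figure gives the specific activity directly.

For routine checks under those conditions, he can calculate f = product formed / blank-corrected NAD⁺ consumed and multiply later readings by it. A value around 0.4 is plausible, but too lightly documented to certify a batch without measurement. Acetyl peptide should give about 1, and a shortfall there points first to recovery or calibration. Passing that control does not validate 1:1 for HMG.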